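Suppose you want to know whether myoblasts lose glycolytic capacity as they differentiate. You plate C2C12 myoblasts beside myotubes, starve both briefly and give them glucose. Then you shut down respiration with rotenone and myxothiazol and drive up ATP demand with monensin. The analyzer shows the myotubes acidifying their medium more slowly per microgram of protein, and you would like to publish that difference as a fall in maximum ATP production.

Every well with cells in it received glucose, so nothing here tells you how much acid these drugs bring out without sugar. That signal can be roughly 15 to 20 percent of the glucose value, though the evidence is narrow and your two cell states may differ. Correcting for respiratory CO₂ won't remove it, because you have already stopped respiration.

Run the plate again, giving each cell state additional wells with only glutamine and only pyruvate. Keep the starvation, drugs and clock the same. Take off the cell-free background, divide by each medium's buffering power, convert protons to ATP one for one, and divide by protein.

You now have a glucose capacity, G, and an apparent capacity, B, for each sugar-free fuel. Show both, along with B/G. Then compare myoblasts with myotubes twice, using G and using G − B calculated within each experiment. Why twice? Because subtraction assumes that the same background persists in glucose, which hasn't been established. If the fall appears both ways, you can trust it.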